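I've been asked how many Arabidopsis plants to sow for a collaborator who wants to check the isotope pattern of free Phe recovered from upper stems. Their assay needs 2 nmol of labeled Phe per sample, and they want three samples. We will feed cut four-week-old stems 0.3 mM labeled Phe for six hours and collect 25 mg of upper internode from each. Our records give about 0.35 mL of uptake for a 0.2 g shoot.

The plant count depends on the free labeled concentration in that internode, so I need that first. Uptake supplies 105 nmol per shoot. If I guessed that half was consumed and spread the rest evenly, I'd get about 260 nmol/g and conclude that one stem per sample was plenty.

But the feed enters through lignifying tissue, which seems to take Phe out of the stream and to use it faster when given more. I should expect tens of nmol/g in the bottom 2 cm and some 20–30 times less above. An even distribution of native Phe wouldn't change that expectation.

I'll plan on 3 nmol/g. Stems per sample = required amount ÷ (concentration × mass per stem × recovery). With perfect recovery, 2 ÷ (3 × 0.025) gives 27 stems. Assuming 70% recovery makes it 39, so I'll provisionally sow 120, plus pilot plants.

My concentration has only narrow support. Before the big harvest, I'll feed the pilot stems, rinse and assay successive 2 cm pieces, and recalculate from the internode we actually want.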